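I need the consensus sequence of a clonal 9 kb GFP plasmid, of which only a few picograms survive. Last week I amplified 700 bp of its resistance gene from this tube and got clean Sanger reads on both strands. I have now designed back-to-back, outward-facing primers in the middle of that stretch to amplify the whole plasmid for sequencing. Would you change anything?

Go ahead with your design. Outward primers overwrite about 50 bases with their own sequence, which matters when those bases are still unread in the sample. That is when a closely spaced inward pair with PrimeSTAR GXL helps, since it yields the full circle with internal copies of both sites. Your Sanger reads already establish those bases in this very tube, so nothing will be hidden. Run the long PCR, purify and sequence the 9 kb band, trim the primers and close the circle with your Sanger sequence.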